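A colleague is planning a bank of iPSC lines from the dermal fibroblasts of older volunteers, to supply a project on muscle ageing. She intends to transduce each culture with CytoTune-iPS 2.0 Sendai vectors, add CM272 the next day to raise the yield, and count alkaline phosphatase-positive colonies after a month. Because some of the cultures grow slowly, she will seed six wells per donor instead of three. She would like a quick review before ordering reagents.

One reagent has to change. CM272 roughly triples colony yield from human fibroblasts reprogrammed with inducible lentivirus, and it helps with episomal plasmids too. When it follows Sendai transduction, however, no colonies form, even though Sendai alone is very efficient. Her six wells would be as empty as three. If the drug matters to her, she should deliver the factors on episomal plasmids, or by inducible lentivirus if the bank can accept integration. Since her plan is built around Sendai, I recommend that she keep the kit and take CM272 off the order.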